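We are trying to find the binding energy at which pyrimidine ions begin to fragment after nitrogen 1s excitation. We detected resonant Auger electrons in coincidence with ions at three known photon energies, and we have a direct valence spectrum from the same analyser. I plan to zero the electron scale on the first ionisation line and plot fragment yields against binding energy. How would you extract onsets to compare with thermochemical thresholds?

Settle the electron reference first, since its error passes straight into every onset. The first line can lose its identity on resonance as nuclear motion moves intensity into higher vibrational levels. Zeroing on one of those would make fragments seem to appear one to a few tenths of an eV too early.

Use that line to calibrate only the direct spectrum for now. Then take the resonant electron spectra without selecting an ion mass, and compare every isolated one-hole band with its direct shape at equal resolution. Choose the band that is least altered at all three energies and has a measurable peak, even if it is broad. Experience is too limited to predict which it will be.

Call that peak's direct binding energy BE_ref and its resonant position KE_ref. Add (hν − BE_ref) − KE_ref to every electron energy in the run, convert using BE = hν − KE, and locate where each fragment yield rises above background. Carry the reference precision and any leftover shape mismatch into the onset uncertainties. Without a stable band, calibrate against a reference gas.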